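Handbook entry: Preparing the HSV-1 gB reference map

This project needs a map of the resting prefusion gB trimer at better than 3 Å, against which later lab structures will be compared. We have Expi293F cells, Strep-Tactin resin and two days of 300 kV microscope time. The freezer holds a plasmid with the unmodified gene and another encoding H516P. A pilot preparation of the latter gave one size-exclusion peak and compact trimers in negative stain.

1. Choose the unmodified gene. The central helices are straight in both closed prefusion and postfusion gB, and kink near residue 511 in the primed state between them. H516P and N511P trap that open intermediate, probably by penalizing both straight forms. Compact particles in negative stain do not establish closure.

2. Clone residues 31–904 after a signal peptide and an N-terminal Strep tag. This retains the membrane-proximal region, which holds the fusion loops, and the tethering helix at about 90–105, which links protomers. Disturbing the tether sends gB to the postfusion state.

3. Express in Expi293F cells, extract in DDM/CHS at pH 8, and purify through the tag. This gentle treatment should leave about 80% of particles closed, which is ample for a map.

4. Set aside postfusion particles, then subclassify the rest in 3D, because closed and primed trimers are easily pooled. Call a class closed if its helices are straight and tightly bundled beneath a sealed apex. Call it primed if it shows a cracked apex, kinked helix tips and weaker tether density.

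5. Record each state's share. The expected proportion rests on limited evidence in detergent, and picking can miss aggregated postfusion trimers, so inspect the micrographs too.

6. If uniformity is essential, introduce S392C/A527C with no proline. These residues are neighbors when gB is closed and separate as domain II slides down, so linking them prevents opening. Do not use Q532C, which lies in the direction of that slide. Model native detail from wild type, since the disulfide distorts the 392 loop.

7. Compare every mutant structurally with wild type, preferably virion-derived. Even a plausible packing change such as H534F can abolish the closed state. Antibody binding cannot replace this check, because a "prefusion-specific" epitope may be present on primed gB as well.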